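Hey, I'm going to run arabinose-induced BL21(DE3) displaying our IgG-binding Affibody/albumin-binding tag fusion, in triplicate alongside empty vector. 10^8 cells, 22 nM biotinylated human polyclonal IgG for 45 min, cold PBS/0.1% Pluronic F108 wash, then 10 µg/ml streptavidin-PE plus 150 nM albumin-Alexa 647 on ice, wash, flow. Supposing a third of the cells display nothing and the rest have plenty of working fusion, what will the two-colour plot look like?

I start from the fact that both binding sites sit on one fusion, so a cell with more of it should capture more IgG and more albumin. The two sites bind different ligands, and PE and Alexa 647 are easy to separate with their usual lasers.

Could the reagents stick to cells without any fusion? The most credible route I see is that polyclonal human IgG contains some antibodies against E. coli. But 22 nM is only about 3 µg/ml of total IgG, and only a small fraction will recognise this strain, which lacks O antigen. Streptavidin-PE and albumin should bind intact, washed cells poorly, and the bacteria's own biotinylated protein is inside them. To blur the populations, background would have to approach the signal from thousands of displayed molecules per cell. I'd expect a slight PE lift at most, which your empty vector will show.

I also wonder whether 10^8 cells could deplete the IgG. In an assumed 100 µl, you have about 1.3 × 10^12 molecules, or roughly 20,000 per displaying cell. High display could use up much of that, but it would be shared among the displaying cells and still leave them bright. That would matter for measuring affinity, but hardly for separating these populations.

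So I expect two clear populations. About a third of the bacterial events will sit at the lower left, negative in both colours and overlapping the empty vector. About two thirds will sit at the upper right, stretched along a rising diagonal on log axes because display level varies and both signals track it. The single-positive quadrants should be nearly empty, and the empty-vector samples should show essentially just the lower-left cloud.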